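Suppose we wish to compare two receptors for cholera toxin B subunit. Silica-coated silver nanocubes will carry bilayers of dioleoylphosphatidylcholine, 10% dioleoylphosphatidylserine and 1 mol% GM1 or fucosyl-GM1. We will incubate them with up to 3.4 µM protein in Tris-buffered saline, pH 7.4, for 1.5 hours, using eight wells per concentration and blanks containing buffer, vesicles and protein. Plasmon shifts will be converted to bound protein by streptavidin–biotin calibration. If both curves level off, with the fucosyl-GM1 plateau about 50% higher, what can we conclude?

Your sensor responds to any protein near its surface, so nonspecific adsorption deserves a look, especially as blanks without cubes cannot measure it. However, fluid phosphatidylcholine bilayers resist adsorption, and phosphatidylserine should not attract the B subunit appreciably in saline at pH 7.4. Both surfaces also share the same background lipids and silica. To explain your result, sticking would have to add half the GM1 signal on just one surface and also level off. That is unlikely, and cubes with ganglioside-free bilayers would readily confirm it.

Unequal receptor content could also raise one plateau, but it would take roughly 50% more accessible fucosyl-GM1, well beyond ordinary error with properly quantified stocks. Any scale error in the streptavidin calibration cancels because you are comparing the same protein.

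You can conclude that the fucosyl-GM1 bilayers bind about 50% more B subunit at the plateau under these conditions. This measures capacity and does not establish higher affinity. Each pentamer can engage up to five gangliosides, so a plausible explanation is that it uses fewer fucosyl-GM1 molecules on average, leaving receptors for more pentamers. The plateaus alone would not prove that mechanism.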